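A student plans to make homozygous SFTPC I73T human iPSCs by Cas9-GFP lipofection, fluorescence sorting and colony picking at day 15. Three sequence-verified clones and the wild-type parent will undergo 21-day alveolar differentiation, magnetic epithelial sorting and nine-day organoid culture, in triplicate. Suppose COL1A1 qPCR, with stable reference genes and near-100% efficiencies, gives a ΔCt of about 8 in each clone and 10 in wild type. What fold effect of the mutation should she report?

A ΔCt two cycles lower means more transcript, and at near-100% efficiency the ratio is 2², or four. The question is whether handling could produce that difference.

Only the clones experience lipid, Cas9-GFP, sorting and clonal expansion, which might impair pluripotency and alter differentiation. However, lipid, GFP and sorting stress are transient and precede measurement by many weeks. A lasting genetic or epigenetic change is possible in one clone, but would have to shift three separately picked clones by the same amount. That is unlikely, and routine karyotyping and pluripotency staining provide a reasonable check.

Magnetic sorting could also carry over collagen-rich mesenchymal cells. Beads, dissociation enzymes and matrix are shared by both genotypes, however, and matrix collagen protein contributes no qPCR template. An artefact would require consistently greater carryover in all three clones across replicate differentiations, which nothing here suggests. Comparable post-sort purity would confirm this.

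She should report approximately fourfold higher COL1A1 expression in homozygous I73T organoids than in the isogenic wild-type parent (ΔΔCt = −2), showing each clone separately. This describes transcript abundance in the whole organoid culture, without identifying which cells produce it.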